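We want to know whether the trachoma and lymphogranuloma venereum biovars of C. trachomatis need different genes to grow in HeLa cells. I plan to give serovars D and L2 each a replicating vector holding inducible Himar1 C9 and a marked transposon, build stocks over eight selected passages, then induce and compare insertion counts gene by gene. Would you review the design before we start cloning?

Those eight passages with C9 and its transposon on one replicating vector stand out. That arrangement makes transformants of one strain, and possibly others, die out by about passage four to six, even uninduced. You could lose the stocks before making either library. Himar1 E137K, which retains glutamine 131, survives passage and gives insertions in both biovars. Build both vectors with E137K under the tet promoter and riboswitch A, expand them, and induce at 24 hours post-infection with 2 mM theophylline and 10 ng/ml anhydrotetracycline.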